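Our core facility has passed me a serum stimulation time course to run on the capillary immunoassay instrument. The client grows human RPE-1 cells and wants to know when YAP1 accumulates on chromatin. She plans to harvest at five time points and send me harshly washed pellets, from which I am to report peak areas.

The instrument can't detect YAP1 that has already washed away. I'll ask her to treat intact cells with the cleavable crosslinker DSP (1 mM, 30 minutes), accepting coarser timing, and quench with Tris. YAP1 should then stay with chromatin while 6 M guanidine strips actin and most background. I'll wash out the guanidine and reduce with DTT before loading. Labs see differing losses for unclear reasons, so we'll pilot with and without DSP. For nuclear entry alone, I'd use ordinary fractionation, unless immunofluorescence showed nuclear YAP1 that came out soluble.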